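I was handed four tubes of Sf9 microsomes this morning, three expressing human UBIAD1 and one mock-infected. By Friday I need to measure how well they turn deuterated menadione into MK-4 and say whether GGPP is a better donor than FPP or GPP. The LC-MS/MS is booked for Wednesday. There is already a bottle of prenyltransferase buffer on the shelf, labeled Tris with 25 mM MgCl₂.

That bottle is tempting, since this family usually wants magnesium. But with these microsomes I expect it to pull the donors in opposite directions. MK-4 from GGPP should peak with nothing added, whereas the FPP and GPP reactions should keep climbing toward 30 mM. At 25 mM, I could report a short-chain preference that my buffer created.

I'll make fresh 100 mM Tris-HCl, pH 8.5, with 1 mM DTT. The essential job is giving every donor its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂.

For each 1 mL reaction I need 5 µg microsomal protein, 100 nM labeled menadione and 100 nM donor. They'll sit at 37 °C for three hours. Ethanol stops them, internal standard goes in next, and hexane extracts go to the instrument. I'll carry the mock and a no-DTT set through as well, expecting almost nothing.

Then I'll compute 1 − (rate with supplement / rate at zero) for GGPP. I can't guess the cost at 0.1 or 1 mM, so those points matter. Seeing FPP go up as GGPP goes down would reassure me that the protein isn't simply being harmed. Magnesium stays in a recipe only if it raises the rate.

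Friday's table needs a same-buffer comparison and a comparison at individual optima, with magnesium written beside every value. I'll label zero as "none added," because the membranes retain metal and I haven't done chelation and add-back.

Kinetics can follow, centered on apparent Km values near 30 nM for menadione and 175 nM for GGPP. The second is only extrapolated, so I'll need plenty of higher points.

Other groups' results don't all agree, and purified enzyme can behave quite differently. I'll scan pH from 7.0 to just past 9.0 too, and repeat both scans whenever the preparation changes.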